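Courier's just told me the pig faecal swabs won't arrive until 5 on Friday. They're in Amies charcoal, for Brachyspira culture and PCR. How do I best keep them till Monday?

Keep them in the fridge at about 4°C, sealed in their Amies charcoal, and plate them first thing on Monday. Brachyspira generally survives a chilled weekend well. Don't freeze the culture swabs or leave them on the bench, as both reduce recovery.

1. On arrival, check that each tip is buried in the medium and the caps are tight, since drying and oxygen are the main threats.
2. Note the collection date and whether they arrived cold, then bag them and store them away from the fridge's back wall, where they could freeze.
3. If there are duplicates, freeze one set for PCR at -20°C or below. Otherwise, the DNA will be fine in the fridge.
4. On Monday, inoculate your selective blood agar first, then elute each swab in about 1 ml of PBS for extraction. Use a faecal kit and an internal control, because faeces and charcoal medium can interfere with PCR.

If they have already spent several days travelling or arrive warm, it's worth staying to plate them on Friday. They need three to five days anaerobically at 37 to 42°C anyway, so the plates can be left alone all weekend. Having reduced plates and a jar ready beforehand keeps that option open.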